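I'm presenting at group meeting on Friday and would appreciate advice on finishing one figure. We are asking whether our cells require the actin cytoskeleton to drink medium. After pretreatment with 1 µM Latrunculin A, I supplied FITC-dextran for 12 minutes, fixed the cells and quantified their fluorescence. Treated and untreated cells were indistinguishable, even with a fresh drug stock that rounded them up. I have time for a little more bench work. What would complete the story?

A slide saying "uptake does not require actin" could be wrong even if the drug has removed over half of the uptake. Internalized fluid may be back outside within minutes, with losses approaching half by five minutes. Latrunculin A can block this escape too, so treated cells take in less, keep more, and match controls by minute 12. Rounding shows only that your stock works.

Build the figure from two new panels.

For the first, give 1–2 mg/mL dextran for just 60 seconds, one dish at a time. Include 3-, 5- and 10-minute dishes, all ending after 30 minutes in drug. Graph treated divided by control against labeling time, and verify that the earliest control signal grows roughly in proportion to time. If it already bends, go shorter.

For the second, fill drug-free cells with dextran for two hours, wash, and follow the fraction retained in drug or vehicle, concentrating on the opening five minutes.

In both, apply 30 mM ammonium chloride after fixation to unquench FITC. A ratio that starts low and climbs, alongside better retention, reveals two opposing effects.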